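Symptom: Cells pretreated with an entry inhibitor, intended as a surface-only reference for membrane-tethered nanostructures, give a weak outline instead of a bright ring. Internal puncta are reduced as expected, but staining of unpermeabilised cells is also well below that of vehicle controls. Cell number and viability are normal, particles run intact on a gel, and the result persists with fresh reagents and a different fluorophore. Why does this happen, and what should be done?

The inhibitor has most likely reduced tethering as well as entry, which can happen even with cholesterol or click-chemistry anchors. Blocking entry alone should preserve or increase surface staining, so a weak outline points to fewer bound particles. Pretreatment may deplete the anchor's target, or residual inhibitor may interfere with attachment. Methyl-beta-cyclodextrin, for example, both extracts membrane cholesterol and sequesters cholesterol anchors.

Compare binding at 4°C in vehicle-treated cells, inhibitor-treated cells and cells washed just before labelling. Recovery after washing suggests direct interference, so tether first and add inhibitor afterwards. Persistently weak binding suggests an altered surface, so lower the dose or change inhibitor. Recheck binding either way, since other entry inhibitors can reduce it too.

For a more dependable surface-only reference, label untreated cells on ice for 20 to 30 minutes, wash cold and fix before warming. Do not normalise to the weak reference, because it underestimates surface binding.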